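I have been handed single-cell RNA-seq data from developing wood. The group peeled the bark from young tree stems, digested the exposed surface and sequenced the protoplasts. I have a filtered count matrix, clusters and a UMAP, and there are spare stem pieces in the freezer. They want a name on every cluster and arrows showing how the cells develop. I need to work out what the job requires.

Ray parenchyma can express the cambial markers WOX4, PXY and PIN1, and peeling removes most true initials. If I root wherever those genes peak, I could start at an endpoint and reverse the ray lineage. In situ signal near the cambium wouldn't protect me, since rays run through young xylem.

So I need the endpoints first. I'll request transcriptomes of laser-microdissected rays, vessels and fibers, ideally from the same internode. I'll correlate each cluster with each reference across all genes, then count shared upregulated genes (adjusted P below 0.05, at least twofold). A cluster gets a name where both measures agree. Rays should also show photosynthesis genes.

Only then will I trace each endpoint's genes backward, looking for separate ray and fusiform origins where meristem gene sets peak. Those arrows remain hypotheses without lineage tracing.

Labs have had mixed results on this, so I shouldn't assume our marker-rich cluster is rays either. I'll check which reference it matches, and whether near-absent ANT and PEAR1 suggest that initials and phloem left with the bark.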